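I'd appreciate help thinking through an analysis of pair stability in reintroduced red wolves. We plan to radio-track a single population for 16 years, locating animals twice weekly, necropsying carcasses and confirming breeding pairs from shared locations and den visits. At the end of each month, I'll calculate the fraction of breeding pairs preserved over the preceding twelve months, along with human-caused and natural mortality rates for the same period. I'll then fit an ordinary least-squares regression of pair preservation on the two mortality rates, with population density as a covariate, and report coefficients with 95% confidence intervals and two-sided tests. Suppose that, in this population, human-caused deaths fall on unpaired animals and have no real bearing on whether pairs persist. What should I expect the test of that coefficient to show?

Your regression treats each month as new evidence, but neighbouring rows share eleven of their twelve months. One pair breakup or shooting appears in twelve successive values. You will have about 180 rows containing only about 16 independent years.

You might hope that this cancels because both variables use the same window. It compounds instead: both become smooth series whose chance swings can align for many months, while your reference t distribution assumes independent errors. For twelve-month moving averages of otherwise independent data, the coefficient's variance is roughly eight times what ordinary least squares reports, making intervals nearly three times too narrow. Adjusting for density will not repair that. Real persistence between years could worsen it, but is probably secondary to the overlap.

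Expect a coefficient centred near zero over hypothetical repeats, but a test that declares significance, in either direction, roughly half the time rather than 5%. A small p-value would therefore say little about whether human-caused deaths disrupt pairs. Use 16 non-overlapping annual values and check the residual autocorrelation, or model each pair's breakup hazard in non-overlapping intervals, allowing for shared year effects. You should then usually get a wider interval that includes zero.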